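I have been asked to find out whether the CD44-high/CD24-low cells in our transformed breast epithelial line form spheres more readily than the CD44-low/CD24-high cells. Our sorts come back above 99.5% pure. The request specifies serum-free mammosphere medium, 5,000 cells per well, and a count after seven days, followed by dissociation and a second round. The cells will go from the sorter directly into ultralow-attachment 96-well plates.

Does this medium worry me? It would if I were expanding the fractions on adherent plastic, where stem-like cells can yield CD24-high epithelial offspring within a fortnight and the non-stem culture dies. That job would call for supplemented medium with 10% serum.

These cells never attach, however, and survival and growth in suspension are exactly what I am measuring. I will use mammosphere medium as requested, count, dissociate and reseed. Since labs report mixed behaviour for these fractions, I will check that my wells stay free of attached cells and that spheres really re-form.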